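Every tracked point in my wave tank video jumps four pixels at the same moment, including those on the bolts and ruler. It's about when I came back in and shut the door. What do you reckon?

The camera almost certainly moved when you shut the door. The bolts and ruler can't have followed the water, and a tiny tilt is enough to shift the whole picture four pixels. The run should be recoverable.

1. Plot the bolt positions against time. A lasting step means the mount slipped, while a brief wobble means it shook and settled. Flick between raw frames either side of the jump to confirm that the picture itself moves.
2. In each frame, subtract the median displacement of the bolts and ruler marks from every tracked point, then recalculate velocities.
3. Check that the fixed points now hold as steady as they did before the jump. If opposite sides of the picture disagree, fit a rotation as well as a shift.
4. Mark any blurred frames as missing. If fresh ripples appear just afterwards, the tank was jolted too, so drop that stretch.

Your scale calibration should survive such a small shift, which you can confirm by measuring the ruler before and after. For the next run, tighten the tripod head, weight the tripod, secure the cables with some slack and keep the door shut while recording.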